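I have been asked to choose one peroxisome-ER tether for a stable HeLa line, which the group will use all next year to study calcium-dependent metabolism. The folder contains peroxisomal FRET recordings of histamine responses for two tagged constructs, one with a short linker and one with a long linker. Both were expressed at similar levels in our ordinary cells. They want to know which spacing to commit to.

Before a year's work rests on this, I need to know whether either construct can replace a native contact. These cells still have ACBD5 holding peroxisomes to the ER, so two tethers could look equally useful here yet differ in rescue.

I will cross control and ACBD5 siRNA with both tethers and a non-bridging control, confirming depletion by blot and detachment by faster peroxisome movement. Then I will test the tether-by-depletion interaction across independent transfections, examining baseline, peak and rise alongside cytosolic recordings.

Similar expression does not reassure me either. A linker can alter how much protein reaches peroxisomes and whether they gather near the nucleus. For each cell, I need the fraction of tether on peroxisomes and their distance from the nucleus. I will compare cells with overlapping peroxisomal signal and similar positions.

The evidence behind this is narrow and the matching is untested, so a pilot comes first. I can then recommend a construct. Recommending a spacing would require different gaps by electron microscopy, with comparable targeting, position, contact extent and cytosolic responses.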